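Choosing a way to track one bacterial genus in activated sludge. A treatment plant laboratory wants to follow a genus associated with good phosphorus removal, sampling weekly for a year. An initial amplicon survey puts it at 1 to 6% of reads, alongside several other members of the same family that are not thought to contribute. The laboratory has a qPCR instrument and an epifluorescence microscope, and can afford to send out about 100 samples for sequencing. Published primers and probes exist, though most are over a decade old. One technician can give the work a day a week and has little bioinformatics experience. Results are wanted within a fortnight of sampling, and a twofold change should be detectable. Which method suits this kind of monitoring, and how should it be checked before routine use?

I would use genus-specific 16S qPCR, expressed relative to total bacterial 16S. It fits a day a week, needs little bioinformatics and can resolve a twofold change. Amplicon sequencing separates relatives well, but affordable batching would probably miss your fortnight, while quantitative FISH is slow and depends on the operator.

The main risk is that old primers miss local strains or amplify their relatives. Check them with SILVA TestPrime and against MiDAS, the activated sludge database, looking for mismatches to non-targets near the 3′ end. Your survey reads will only help if they span the primer sites, so consider buying full-length 16S sequencing of three or four samples. If specificity is poor, add a hydrolysis probe or change marker. For Accumulibacter, ppk1 discriminates better, though it needs several clade assays.

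At the bench, run a tenfold dilution series of a synthetic standard, aiming for 90 to 110% efficiency and an R² above 0.98. Test synthetic fragments from the closest relatives, check for inhibition by diluting extracts tenfold, and sequence the sludge PCR product. Then extract one sample six times across different days. Twofold is only one cycle, so you want a standard deviation below about 0.25 cycles in the difference between target and total. Confirm that a spike doubling the target reads as a doubling.

Spend about 20 sequencing samples comparing the methods on varied sludges, expecting matching trends rather than identical percentages. Keep the rest for quarterly checks and surprises. If qPCR cannot be made specific, fall back on FISH with rechecked probes, imaging 20 to 30 random fields, or pay for fortnightly sequencing with analysis included.

For the routine, sample at the same place and time, bead-beat duplicate extractions and run triplicate wells with blanks. Freeze spare pellets every week, and include an aliquot of one reference sludge in every batch so you can tell assay drift from real change.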